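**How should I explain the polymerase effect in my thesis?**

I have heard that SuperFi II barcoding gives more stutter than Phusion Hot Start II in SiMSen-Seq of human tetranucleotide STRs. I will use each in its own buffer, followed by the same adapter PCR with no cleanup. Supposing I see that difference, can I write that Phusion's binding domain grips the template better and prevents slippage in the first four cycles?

**Best answer**

That sentence claims more than your design can show. You can be firm that stutter comes from strand slippage, that SuperFi II barcoding gives about twice as much, and that consensus leaves this ratio on average. You can also say that fidelity is a poor predictor, because it measures misincorporation.

Both enzymes have a binding domain, however, and swapping products changes the buffer and hot-start reagent along with the enzyme. Different binding and extension behaviour is one possible cause, and buffer composition is another.

Take similar care over timing. Early errors taking over UMI families is the probable reason the gap survives consensus. But unpurified barcoding mix forms about a third of the adapter reaction in the usual protocol, so its ingredients may act during those cycles too.

If your stutter and STR yield measurements support it, write: "The Phusion barcoding system was selected for its lower n−1 stutter at adequate STR yield. The difference may reflect enzyme properties or reaction composition." Credit the enzyme and buffer together throughout the chapter.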